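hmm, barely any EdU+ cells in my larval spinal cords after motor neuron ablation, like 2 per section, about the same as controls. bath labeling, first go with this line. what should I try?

With a new line, I'd first suspect incomplete ablation. Check for reporter loss or TUNEL staining just after treatment. If it's a nitroreductase line, try fresh 10 mM metronidazole for 24 hours in the dark, using bright larvae, or switch to ronidazole if the neurons survive.

If they are dying, you may be missing the response. Keep EdU on from the start of ablation through 48 hours afterward, with a second group covering the next two days. Adding it with the drug catches any precursors that finish replicating their DNA before washout, though the cord may not respond that early. Fix a few at washout to check.

To check labeling, look at the gut in the same sections, which should be full of positive nuclei. If it's weak, use fresh click reagents and try 500 µM EdU with 0.5% DMSO.

Also count ventral cells across several segments per fish, since single sections can hide a modest increase.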